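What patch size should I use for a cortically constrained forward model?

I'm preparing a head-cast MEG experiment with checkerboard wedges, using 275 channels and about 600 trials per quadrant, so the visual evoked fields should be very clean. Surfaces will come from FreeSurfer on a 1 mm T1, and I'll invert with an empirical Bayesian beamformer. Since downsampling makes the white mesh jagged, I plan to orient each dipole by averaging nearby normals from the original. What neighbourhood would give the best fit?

You can drop the averaging. With your setup, white-surface normals fit about equally well whether they are downsampled, patch-averaged or read from the original mesh. What improves fit for nearly every subject is the link vector, which joins a white vertex to the corresponding pial vertex and conceivably lies closer to the direction of the cortical columns.

FreeSurfer already gives the two surfaces matching indices, and your main task is to protect that match. Downsample only the pial surface, removing vertices until roughly a tenth remain, or about 30,000. Save the surviving indices as `keep`, select those from the white surface, and give it the new pial faces. Running the downsampler once on each surface would leave you joining unrelated points.

In NumPy, the positions and orientations are then:

```python
w = white[keep]
d = pial[keep] - w
ori = d / np.linalg.norm(d, axis=1, keepdims=True)
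```

Pass `w` as the source locations and `ori` as the fixed directions, rebuild the lead fields, and use that forward model for all four quadrants.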